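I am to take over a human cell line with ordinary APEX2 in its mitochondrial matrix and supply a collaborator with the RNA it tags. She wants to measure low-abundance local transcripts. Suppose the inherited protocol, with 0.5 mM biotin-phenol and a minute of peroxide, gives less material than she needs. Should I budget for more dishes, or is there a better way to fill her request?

More dishes would mean repeating a reaction that is short of probe. That 0.5 mM figure comes from protein labeling, and in cultured human cells it caps the RNA I can collect. I should fix that before expanding the culture.

The bottle already in the freezer is tempting. However, 5 mM biotin-phenol swells the eluate with substantially more off-target transcripts as well as local ones. Biotin-aniline is the one to use at 5 mM, since its gain comes with little added stray RNA.

Do I have to rebuild the line? No, because ordinary APEX2 also yields more mitochondrial RNA with 5 mM biotin-aniline than with the inherited probe and dose. I can save the more productive L242F variant for a future construct.

I don't need the long peroxide step either. Ten seconds retains most of the yield with L242F, and I'll adopt it here too.

For her samples, I will keep the line, soak the cells in 5 mM biotin-aniline for 30 minutes at 37°C, pulse with 1 mM peroxide for 10 seconds, quench three times, and move straight to TRIzol.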